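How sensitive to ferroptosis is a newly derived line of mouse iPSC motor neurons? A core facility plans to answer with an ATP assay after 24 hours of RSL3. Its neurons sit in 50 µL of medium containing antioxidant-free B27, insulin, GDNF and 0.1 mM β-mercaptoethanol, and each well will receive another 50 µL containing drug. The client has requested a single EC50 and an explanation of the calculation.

Write each reading as Y(d,c) = B(c) + A(c) × S(d,c). Here d is the RSL3 dose, c is the β-mercaptoethanol concentration, B is background, A is the net vehicle signal and S is fractional survival.

It is tempting to drop c, since this thiol helps supply cysteine and RSL3 inhibits GPX4 further downstream. Yet the thiol can prevent RSL3 killing too, through a mechanism that remains unsettled. Normalization gives S(d,c) = [Y(d,c) − B(c)] / [Y(0,c) − B(c)], which still depends on c. The wanted curve, S(d,0), must therefore be obtained at the bench.

Mixing equal volumes gives c = (0.1 mM + 0) / 2 = 0.05 mM even with a thiol-free drug solution. Approaching zero requires replacing the medium as well.

Accordingly, split one differentiation between c = 0 and c = 0.1 mM, each with its own blanks and healthy vehicle controls. Halve RSL3 serially from 2 µM until it is under 1 nM. Report the EC50 at c = 0, with protection expressed as EC50(0.1 mM) / EC50(0). If the protected curve stays above half survival, that ratio exceeds 2 µM / EC50(0). Agreement between laboratories is incomplete, and a ratio near one would indicate little protection in this line.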